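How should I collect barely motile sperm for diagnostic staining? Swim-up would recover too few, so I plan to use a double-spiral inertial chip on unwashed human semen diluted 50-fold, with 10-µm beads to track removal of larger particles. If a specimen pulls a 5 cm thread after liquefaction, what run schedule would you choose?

Schedule four passes at 2 mL/min per channel. After each, discard what comes from the inner outlet, and use the outer collection as the next feed. Allow for dead volume, since 50 mL shrinks to roughly 3 mL.

Anything beyond a 4 cm thread is highly viscous. With that material, diluting and running once recovers sperm well but sends most beads along with them. Separation picks up after the first one or two passes, so track bead carryover alongside sperm yield. The chip sorts by size, so the extra passes won't select for motile or live cells.

Is this certain to work? For highly viscous human semen in this design, you can count on four passes to remove nearly all the beads and keep most sperm, with removal a little below that for runny specimens. It is less clear how widely that holds across donors. For threads of 2–4 cm, the beads also shift, but recirculation is only the first thing to try, checked by bead counts. At 5 cm, go with all four passes.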